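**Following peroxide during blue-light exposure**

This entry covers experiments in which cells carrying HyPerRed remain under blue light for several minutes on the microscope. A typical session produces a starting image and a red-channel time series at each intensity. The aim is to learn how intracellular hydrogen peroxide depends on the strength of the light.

A quick reading would wrongly conclude that stronger light lowers peroxide. Bleaching can overwhelm the sensor's limited brightening, so expect roughly two level minutes and then a decline that steepens with intensity, even while peroxide accumulates.

1. **Record C199S cells identically at every intensity.** This variant ignores peroxide and so isolates bleaching, which a fit to the active sensor cannot do.
2. **Divide each cell's median fluorescence by its starting value.** The result, f, removes differences in expression for both probes.
3. **Compute R(t) = f_sensor(t)/mean[f_C199S(t)] within each intensity.** Bleaching depends on both time and intensity, so both must match.
4. **Show mean R, its uncertainty and both uncorrected traces.** Readers need to see the sensor's smaller decline, because that is the peroxide signal.
5. **Test per-cell f between probes.** This retains the control's variability. Use Mann–Whitney for skewed values.
6. **Add peroxide under minimal light.** A response confined to the sensor validates the pair.

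R is relative and assumes equal bleaching. The plateau's duration is thinly documented, so time it on our microscope.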